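A fluorescent reporter is meant to show which cells a cancer-treating adenovirus has entered. In mouse tumor cells, however, infection can halt after the first viral genes are expressed. The cells never light up, although an early viral protein shows that the virus got in.

Isotope exchange is meant to show which amino acid an enzyme activates. It can overlook a functional enzyme, probably because labeling depends on a reverse reaction that the enzyme scarcely performs. Trapping the forward product can expose the activity. In both examples, the test with fewer prerequisites finds what the other misses.

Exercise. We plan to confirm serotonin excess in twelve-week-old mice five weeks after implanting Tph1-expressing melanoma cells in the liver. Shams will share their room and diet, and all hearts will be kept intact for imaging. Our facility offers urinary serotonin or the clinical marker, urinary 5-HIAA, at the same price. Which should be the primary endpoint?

Solution. The options differ in how much must happen after the event of interest, and each added requirement is a chance to lose a true positive. Serotonin resembles the early protein or trapped product. Its metabolite 5-HIAA resembles the fluorescence or isotope label, since it also requires processing by monoamine oxidase. Mice have a competing route, glucuronidation, which might make a successful model appear to have failed.

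Choose serotonin. It can rise roughly fourfold and track right heart valve volume while 5-HIAA hardly changes. Collect 24-hour urine in individual metabolic cages, quantify unconjugated serotonin against 50–5,000 nM standards, and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with shams. This advantage has not appeared in every laboratory, so run both analytes in the first cohort and check each against the valve measurements.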